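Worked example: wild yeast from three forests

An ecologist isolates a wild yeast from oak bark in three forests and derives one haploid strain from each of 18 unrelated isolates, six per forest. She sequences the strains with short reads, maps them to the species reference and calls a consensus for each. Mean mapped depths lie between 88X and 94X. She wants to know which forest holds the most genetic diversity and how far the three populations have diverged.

Before comparing consensus genomes, look at their depths. When a collection mixes shallow and deep genomes, the shallow ones appear too close to the reference and to other samples, probably because divergent reads map poorly and callers favor the reference allele. Requiring calls in nearly every sample can mask that trend while removing much of the real variation. Such a collection needs a minimum genome depth, set where distance stops climbing with depth.

Here every strain is at about 90X. All are deep, and the spread is too narrow to make one forest look less diverse than another. The ordinary calculation is appropriate, using all 18 strains.

1. Exclude reads with mapping quality below 20. Within each strain, mask calls with consensus quality below about 30 and positions within 5 bp of indels. Also mask heterozygous calls, which are suspect in a haploid.
2. For each of the 153 pairs, count the sites called in both strains, including invariant sites. Divide the number of differences by this count to obtain their distance.
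3. Estimate nucleotide diversity, π, for each forest as the mean of its 15 within-forest distances.
4. Estimate Dxy for each pair of forests as the mean of the 36 distances that take one strain from each.
5. Tabulate both quantities by chromosome arm, so that an unusual region stands out. If there are admixed tracts or inverted chromosomes, recalculate without them and present both versions.

No depth cutoff, matched subset or correction factor is needed. The ecologist can read a higher π as greater diversity among that forest's strains, and a higher Dxy as greater average sequence distance between two forests. Even deep short reads can miss highly divergent regions, so the comparisons among forests are somewhat more secure than the absolute values.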